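Three copies of a little tag, added to the tail of the human TRPM2 ion channel, almost abolish its response to peroxide. One copy is largely tolerated. The tripled tag probably disturbs a nearby gating domain, yet the channel reaches the cell surface normally. So similar attachments can have very different effects, and a quality check can miss them.

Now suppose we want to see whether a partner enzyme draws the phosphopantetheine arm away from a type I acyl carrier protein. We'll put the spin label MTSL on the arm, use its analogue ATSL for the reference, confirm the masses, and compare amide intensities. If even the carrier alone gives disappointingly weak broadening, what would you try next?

Again we've treated two attachments as interchangeable, when each can make its own contacts. ATSL is our triple tag, and mass is our surface check. Here, though, the trouble is probably sticking. ATSL can confine the arm in two long-lived states of identical mass, doubling your most informative peaks. Divide by just one component and the arm seems farther away than it is, though bleached peaks would stay bleached, so if none vanish, first check by EPR that your MTSL is still a radical.

There's no tag to shorten, so make your reference from the MTSL sample itself. After all the paramagnetic runs, add fivefold excess ascorbate for two hours at 25 °C. Check the pH, let the peaks recover fully, and record again. Confirm single peaks against the holo spectrum before you recalculate.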